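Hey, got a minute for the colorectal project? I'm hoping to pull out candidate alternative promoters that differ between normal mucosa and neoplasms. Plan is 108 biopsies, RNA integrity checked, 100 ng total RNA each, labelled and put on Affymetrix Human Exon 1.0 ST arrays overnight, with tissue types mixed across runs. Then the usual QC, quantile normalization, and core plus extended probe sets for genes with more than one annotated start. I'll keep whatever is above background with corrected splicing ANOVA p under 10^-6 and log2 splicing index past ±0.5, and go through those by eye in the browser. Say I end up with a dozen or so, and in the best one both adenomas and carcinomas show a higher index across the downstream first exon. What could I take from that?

Let's follow a cell out of the colon. Once cut off from its blood supply, it runs short of oxygen and starts a stress response, until freezing or stabilizer stops it. Could that wait change its apparent promoter use? For a promptly preserved biopsy, we are talking about minutes, while most mRNAs last hours, so the existing pool barely changes. We would need a long delay that differed systematically by tissue type, and nothing here suggests one. After extraction, the overnight hybridization cannot provoke any cellular response.

Next we follow the RNA. Degradation can skew signal along a transcript, but we have checked integrity and mixed tissues across runs. A gradual slope would also look different from a distinct rise across one first exon, which we can see in the browser.

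Finally, we ask whose RNA it is. Normal mucosa and neoplasms contain different proportions of epithelium, stroma and immune cells. That could contribute for a gene expressed strongly outside the epithelium, so it limits which cells we can credit, though the tissue difference would still be real.

So we can take this as a good candidate for greater relative use of the downstream promoter in neoplasms, already present at the adenoma stage. Because the index is relative to the whole gene, the downstream transcript may have risen or the upstream one fallen, and the separate first-exon signals will help us tell. We would then confirm with first-exon-specific RT-qPCR and 5′ RACE, using microdissected tissue to locate the change.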